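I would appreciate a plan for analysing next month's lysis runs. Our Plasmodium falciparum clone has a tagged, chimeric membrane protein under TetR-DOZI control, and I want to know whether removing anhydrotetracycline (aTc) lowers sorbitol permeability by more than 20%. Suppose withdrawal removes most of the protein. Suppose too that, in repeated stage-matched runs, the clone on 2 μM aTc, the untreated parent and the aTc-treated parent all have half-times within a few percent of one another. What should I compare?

Pair every withdrawn culture with a stage-matched culture of the same clone kept on aTc, and use that as your reference. This would be unsafe if the clone were already deficient on aTc, as a tagged, chimeric channel line can be, because the pair would hide what they had in common. Your clone agrees with its parent far more closely than the 20% you care about, and the drug leaves the parent unchanged. You can go ahead with two arms.

Split the culture, wash both portions alike, and return aTc to one. Once the protein is depleted, measure inhibitor-free lysis in 280 mM sorbitol. Relative permeability is the half-time with aTc divided by the half-time without it. Collect at least three independent pairs, average the logarithms of the ratios, and convert the mean and its confidence interval back.

An interval wholly below 0.8 shows a loss greater than 20%, while one that straddles 0.8 leaves the question open. If it lies wholly above 0.8, conclude that this degree of depletion does not lower permeability by more than 20%.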